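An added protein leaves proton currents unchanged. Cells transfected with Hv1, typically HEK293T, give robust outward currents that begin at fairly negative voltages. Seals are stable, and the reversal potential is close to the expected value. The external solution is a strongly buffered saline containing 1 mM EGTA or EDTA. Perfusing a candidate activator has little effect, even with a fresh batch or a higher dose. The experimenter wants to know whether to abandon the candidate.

The telling detail is the chelator in the external solution. It is usually included to remove inhibitory zinc, but in HEK293T cells it moves activation by approximately −40 mV and can completely hide an activator such as albumin. A missing response could mean that the protein only removes metal, or that the gating shift is already saturated. These recordings cannot separate the two.

1. Remake the bath with 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, omitting chelators and divalent salts. This is the essential fix. For pipettes, use 100 mM Bis-Tris, 100 mM NaCl and 10 mM glucose at pH 6.5.

2. Prepare four pH-matched solutions: bath alone, bath with protein, bath with 1 mM EGTA and bath with both. Use 500 µM albumin as a positive control and an unrelated protein of comparable mass as a negative control.

3. Clamp at −60 mV and deliver 1.5 s pulses up to +60 mV, one every 10 s. Obtain G = I/(V − Vrev) using the measured reversal potential, then find the midpoint V½ from G = Gmax/[1 + exp(−zF(V − V½)/RT)].

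4. Keep any candidate that lowers V½ in plain bath, even if it fails in EGTA.

5. Try it on H140A, whose zinc affinity is about 30-fold lower. A response like that of wild type makes zinc scavenging a poor explanation.

6. Mutate the S3–S4 loop or exchange it with that of an insensitive homolog, and see whether sensitivity follows. Changes at H193 are ambiguous because it also coordinates zinc.

7. Verify association by FRET or single-molecule colocalization. Association can survive in chelator when the electrical effect does not.

Masking can be much weaker in other cells, including human sperm, so repeat the four conditions for every cell type and protein. How chelators shift gating is unsettled, and a plain-bath shift alone does not establish binding.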